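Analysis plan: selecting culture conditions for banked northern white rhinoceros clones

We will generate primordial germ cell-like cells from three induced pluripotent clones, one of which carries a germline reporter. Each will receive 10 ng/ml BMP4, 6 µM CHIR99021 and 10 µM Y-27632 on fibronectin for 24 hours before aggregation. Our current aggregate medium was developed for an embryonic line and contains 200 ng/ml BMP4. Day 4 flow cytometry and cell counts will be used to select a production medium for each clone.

The primary comparison will be aggregate BMP4 dose, with zero eligible for selection. Following BMP4 and WNT stimulation, additional BMP4 can reduce induction in some lines. Carrying over the embryonic dose, or treating omission as background, could therefore discard the most productive condition.

1. We will aggregate 6,000 cells per well in Advanced RPMI 1640 with 10% knockout serum replacement, nonessential amino acids and GlutaMAX. Supplements will be 100 ng/ml SCF, 50 ng/ml EGF, 10 ng/ml LIF, 10 µM Y-27632, 2.5 µM IWR1, 10 µM forskolin and 10 µM bpV(HOpic).

2. Each clone will receive 0, 5, 25, 100 and 200 ng/ml BMP4, equally replicated across three independent inductions. The analysis will allow a response that declines from zero onward.

3. Reporter gates will come from undifferentiated and reporter-free cells. BMP4-free aggregates will never set a gate or be subtracted as background.

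4. Nonreporter clones will be sorted for CD9 and ITGA6 together. Half or more of these cells may be other types, so counts will be corrected for purity by staining.

5. We will choose doses by both positive percentage and yield, defined as positive fraction × live cells per aggregate.

6. Acceptance will require SOX17, TFAP2C, POU5F1 and NANOS3 expression in sorted cells, with less SOX2 than in the starting culture.

7. If induction is poor, we will remove components singly before increasing any dose. IWR1, forskolin and bpV will be reassessed at the selected BMP4 concentration.

The basis for expecting a benefit from omission is narrow, so each clone's own titration will decide its medium. Selecting zero would not show that BMP signaling is dispensable or justify omission after a BMP4-free preinduction. Preinduction may supply enough BMP, but this design tests neither that explanation nor whether the cells can make functional gametes.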